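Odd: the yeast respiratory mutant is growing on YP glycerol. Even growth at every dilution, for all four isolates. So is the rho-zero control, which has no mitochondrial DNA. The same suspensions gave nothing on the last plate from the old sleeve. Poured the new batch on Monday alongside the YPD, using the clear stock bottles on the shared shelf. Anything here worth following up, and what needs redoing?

The new plates almost certainly contain a fermentable sugar, most likely because glucose went in instead of glycerol. A rho-zero strain cannot respire, and the same suspensions failed on the old plate, so there is no biology to chase here. Suppressors would give scattered colonies and could not restore respiration in that control.

There are three plausible routes, likeliest first:

- The bottles were confused, or the glycerol bottle is mislabelled or contains glucose. Test a diluted drop with a glucose strip, using diluted dextrose stock as a positive control.
- The two batches of plates were swapped. Spot the rho-zero on Monday's supposed YPD, and if it fails to grow, you have probably found your glycerol plates.
- The base was made with premixed YPD powder instead of YP. Check the jar and your weighing notes.

Whichever it was, repour with 1% yeast extract, 2% peptone, 2% agar and 3% glycerol by volume. Make your own 30% glycerol from the manufacturer's bottle, autoclave it, and add 100 mL to 900 mL of sterile base. Mark the plates before pouring, since the two media look alike.

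Repeat the spotting with fresh cultures of all four isolates, the wild-type parent and the rho-zero. Wash in water, adjust to an OD of about 0.5, and spot tenfold dilutions on both YP glycerol and trusted YPD. Score after three days at 30 degrees and again at five to catch weak growth. Everything should grow on YPD, and the glycerol result counts only if the wild type grows and the rho-zero does not. If the rho-zero still grows, borrow plates from another lab and replace your base ingredients.

Only experiments using Monday's plates or the suspect bottle need redoing. Set both aside and tell the others today, because someone may be using that bottle for freezer stocks.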